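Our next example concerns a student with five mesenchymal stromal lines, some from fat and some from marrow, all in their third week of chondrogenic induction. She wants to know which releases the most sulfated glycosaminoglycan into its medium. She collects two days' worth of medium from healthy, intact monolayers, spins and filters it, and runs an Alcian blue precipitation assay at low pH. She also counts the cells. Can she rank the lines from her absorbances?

Notice what went into her tubes: filtered medium. The dye never met a cell.

You would be right to hesitate if she had stained the monolayers themselves to choose a cartilage builder. There, an unpromising line can turn deep blue purely through staining within its cells, so you need the microscope to establish how much is really matrix. But her sample consists of material that intact cells have already released. There are no cell bodies to contribute colour, and she can read the assay in the ordinary way.

She subtracts the blank for unused medium and converts absorbance to concentration with a chondroitin sulfate standard curve prepared in that same medium. She multiplies by the volume collected, then divides by cell number and by two days. That gives her release per cell per day, and she ranks the replicate means, allowing for their scatter.

So yes, the line with the clearly highest value is her strongest releaser, and that answers the question she asked.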